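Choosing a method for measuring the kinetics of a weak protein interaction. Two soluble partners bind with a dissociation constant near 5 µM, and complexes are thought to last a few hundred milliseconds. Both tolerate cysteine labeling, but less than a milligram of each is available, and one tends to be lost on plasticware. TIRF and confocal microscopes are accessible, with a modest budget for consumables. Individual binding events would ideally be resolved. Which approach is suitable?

I would use TIRF FRET with both proteins encapsulated in surface-tethered 100 nm lipid vesicles. One molecule inside is at roughly 3 µM, so a trapped pair binds repeatedly, shielded from surfaces.

Label with sulfo-Cy3 and sulfo-Cy5, and extrude about 3 µM of each with phosphatidylcholine containing 1% biotinylated lipid. A 200 µL preparation typically needs only tens of micrograms. Use low-binding tubes and check recovery after extrusion.

Tether on PEG/biotin-PEG through NeutrAvidin, record at 20 to 30 ms per frame, and keep vesicles with one bleaching step per dye. Bound dwells give the off rate, while unbound dwells and vesicle volume give an approximate on rate.

If either protein sticks to membranes, try stopped-flow FRET with an unlabeled chase. Zero-mode waveguides would retain single events but cost more.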